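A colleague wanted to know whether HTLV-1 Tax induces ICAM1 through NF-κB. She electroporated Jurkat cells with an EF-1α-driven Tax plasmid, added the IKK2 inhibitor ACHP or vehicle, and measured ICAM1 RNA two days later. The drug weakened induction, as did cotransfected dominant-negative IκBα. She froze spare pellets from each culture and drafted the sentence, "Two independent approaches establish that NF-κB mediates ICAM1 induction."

The sentence is premature. NF-κB activity helps keep Tax protein stable in T cells, so both treatments may have removed the inducer itself. An NF-κB-defective Tax mutant would have the same weakness. Neither the EF-1α promoter nor steady Tax mRNA rules this out.

Laboratories differ on this effect, so she should check her spare pellets by blotting for Tax within the linear range, and measure Tax mRNA alongside. If the protein is unchanged, this objection disappears.

If it has dropped, she should repeat the experiment alongside decreasing amounts of wild-type plasmid in untreated cells, holding total DNA constant. Plotting ICAM1 induction against measured Tax gives the expected fold change at each blocked sample's Tax level. The fraction retained is (observed fold change − 1) / (expected fold change − 1). A value near one means Tax loss could suffice, while a much lower value supports an additional NF-κB contribution. Expected induction near baseline makes the comparison uninformative.

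For now, her draft should say that induction fell because of reduced signaling, reduced Tax, or both.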